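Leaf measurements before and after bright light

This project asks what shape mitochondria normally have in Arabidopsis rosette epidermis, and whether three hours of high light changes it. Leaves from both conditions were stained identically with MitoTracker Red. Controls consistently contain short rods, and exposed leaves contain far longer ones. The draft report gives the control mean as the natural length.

1. Remeasure natural length in unstained plants carrying a stable mitochondrial fluorescent reporter. The dye can exaggerate size and elongation even in highly consistent controls.
2. Use the same cell layer and light schedule, because either can shift length.
3. Retain the finding that high light elongates mitochondria, since strong effects can show through identical staining. Verify its size with the reporter.
4. Describe the old control values as possible overestimates. Evidence for the bias is limited, so gauge yours by comparing stained and mock-stained reporter plants in the reporter channel.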